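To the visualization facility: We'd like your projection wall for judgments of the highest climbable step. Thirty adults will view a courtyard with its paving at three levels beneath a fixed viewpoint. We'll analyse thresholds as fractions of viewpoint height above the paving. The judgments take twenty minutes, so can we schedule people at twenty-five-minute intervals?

That timetable assumes that the viewer's reference can be recovered from the scene file. When experienced and programmed references diverge, normalised results are biased, and the missing measurement leaves with the participant.

In doorway displays, perceived eye level can sit well off the vanishing point and rise with the floor. As this is unexplained, we can only suspect it for steps, but it would make people seem bolder on higher paving.

Provisionally book forty minutes. After the judgments, with posture unchanged, have everyone set a line to perceived eye level eight times per paving level, alternating high and low starts. This should reveal any shift. Multiply the mean line's height above each step's base on the wall by simulated step distance over wall distance, and report thresholds as fractions of both this personal height and the geometric one.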